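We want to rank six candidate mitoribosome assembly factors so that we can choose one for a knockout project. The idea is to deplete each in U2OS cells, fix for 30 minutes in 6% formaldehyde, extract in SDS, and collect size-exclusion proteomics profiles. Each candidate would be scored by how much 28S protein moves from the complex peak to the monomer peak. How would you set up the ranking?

Your score needs a 28S peak in the control cells, and this preparation won't give you one. With that fixation and SDS extraction, the subunit's proteins elute from U2OS lysates solely as monomers, although plenty of other complexes remain whole. An essential assembly factor could therefore score the same as an irrelevant protein.

Extract the control and all six knockdowns natively, then separate them by native size exclusion, which preserves the subunit. For each 28S protein, divide its signal in the assembled peak by its total signal. Rank the candidates by the median drop from control.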